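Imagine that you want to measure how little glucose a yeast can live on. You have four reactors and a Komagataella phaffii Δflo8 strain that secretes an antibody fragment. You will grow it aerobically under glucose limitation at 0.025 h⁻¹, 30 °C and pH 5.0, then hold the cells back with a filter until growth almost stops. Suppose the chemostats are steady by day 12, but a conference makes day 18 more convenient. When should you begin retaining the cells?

Begin on day 12. In secreting Δflo8 cultures of this yeast, stretching the chemostat to day 18 nearly doubles the glucose that cells later burn just to stay alive in the retentostat. Viability and biomass yield suffer too. You have learned to wait five volume changes, and both dates satisfy that rule. But it tells you that the medium has been replaced, and the cells may still be changing. So choose the switch date before you inoculate, arrange it around your travel, and give all four reactors the same chemostat phase of about 12 days.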